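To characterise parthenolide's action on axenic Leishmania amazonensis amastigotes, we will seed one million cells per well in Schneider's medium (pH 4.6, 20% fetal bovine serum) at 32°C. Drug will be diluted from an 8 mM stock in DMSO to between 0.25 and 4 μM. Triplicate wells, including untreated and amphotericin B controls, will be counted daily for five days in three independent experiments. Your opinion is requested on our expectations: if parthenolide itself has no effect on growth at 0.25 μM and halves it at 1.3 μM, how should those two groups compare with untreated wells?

The straightforward expectation is that wells at 0.25 μM will track the untreated wells, while those at 1.3 μM will show about half as much growth at the time point to which that potency applies.

The solvent could upset this, because the untreated wells apparently contain no DMSO, and enough DMSO can slow parasite growth or disturb membranes. The dilution settles the matter. Going from 8 mM to 0.25 μM is a 32,000-fold dilution, leaving about 0.003% DMSO. At 1.3 μM there is about 0.016%, and even the 4 μM wells contain only 0.05%. Effects on Leishmania growth generally require something approaching 1% or more, so the two groups of interest are roughly 300-fold and 60-fold below that level. There is no good reason to think that acidic medium or five days of exposure would close so wide a gap, and the absence of a matched solvent control does not alter the prediction.

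The expectation therefore holds. Counts at 0.25 μM should be indistinguishable from untreated counts within normal counting error. At 1.3 μM, the curves should separate as the controls multiply, with the increase over the starting million cells reaching about half that of the controls. Make the comparison on a fixed day while untreated parasites are still growing exponentially, using the three independent experiments as replicates. The reduction can reasonably be attributed to parthenolide.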